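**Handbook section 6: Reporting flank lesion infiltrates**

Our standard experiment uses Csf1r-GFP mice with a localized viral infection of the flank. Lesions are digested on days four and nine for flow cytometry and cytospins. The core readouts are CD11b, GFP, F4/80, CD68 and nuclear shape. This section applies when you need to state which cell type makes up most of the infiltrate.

Stain Ly6G and Ly6C before calling the infiltrate monocytes/macrophages.

1. Use Ly6G clone 1A8, because anti-Gr-1 binds both antigens.
2. Split CD11b+ singlets by these markers first. Ly6G+ cells that are probably not monocyte-derived can be simultaneously GFP+, F4/80+, CD68+ and mononuclear.
3. Include day nine, because they can accumulate after monocytes.
4. Ideally, check separate CX3CR1-GFP mice, where absent signal argues against monocyte origin.
5. Write "predominantly monocytes/macrophages" only if most cells are also Ly6G−. Evidence comes mainly from one viral model, so measure this in yours.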